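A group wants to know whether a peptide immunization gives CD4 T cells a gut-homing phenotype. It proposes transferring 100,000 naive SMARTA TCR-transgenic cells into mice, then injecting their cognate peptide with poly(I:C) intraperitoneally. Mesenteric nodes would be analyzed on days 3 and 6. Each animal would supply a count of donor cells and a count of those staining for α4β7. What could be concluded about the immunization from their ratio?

Each mouse yields p = 100 × (α4β7+ donor cells)/(all donor cells). That mouse received both an immunization and N cells, and was sampled on day t, so write the group mean as P(N, t).

Crediting P to the immunization alone assumes that N makes no difference. Data from a single N cannot test this. The assumption fails for OT-II cells after intraperitoneal ovalbumin plus poly(I:C), where 50,000–200,000 cells give a higher mesenteric node fraction than 5,000 on day 3, though not on day 5.

To learn whether it holds for SMARTA cells, vary N while fixing everything else. Before the main experiment, immunize recipients of 100,000 and 5,000 cells identically, harvest them together, and calculate:

D(t) = P(100,000, t) − P(5,000, t).

Since a late D near zero can follow a real early gap, estimate D and its confidence interval on both days, above all day 3. Choose beforehand the smallest difference that would matter.

Where the interval excludes a difference that large, keep 100,000 cells alone for that day's node measurement. Otherwise, include a same-day 5,000-cell group and report D, its interval and both doses.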